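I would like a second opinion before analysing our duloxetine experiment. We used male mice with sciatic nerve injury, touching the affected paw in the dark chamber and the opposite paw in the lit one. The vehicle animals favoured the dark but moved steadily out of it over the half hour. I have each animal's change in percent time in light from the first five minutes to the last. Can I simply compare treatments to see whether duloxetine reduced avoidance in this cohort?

Yes, go ahead. That comparison misleads when it averages in a sex whose controls never learned avoidance, leaving the drug nothing to reduce. Your cohort contains only males, and their controls moved toward the light, so that dilution cannot occur.

Subtract the mean duloxetine change from the mean vehicle change, and report the difference with a confidence interval. A positive difference indicates reduced avoidance. Interpret it alongside your usual checks of chamber crossings and withdrawal thresholds, and state that the conclusion applies to males.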